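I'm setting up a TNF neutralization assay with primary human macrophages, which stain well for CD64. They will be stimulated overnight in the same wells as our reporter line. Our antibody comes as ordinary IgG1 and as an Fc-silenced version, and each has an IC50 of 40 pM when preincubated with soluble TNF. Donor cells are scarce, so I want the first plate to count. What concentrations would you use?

Run twelve threefold dilutions from 80 nM, which is 100 times the highest IC50 you should plan for. Expect about 40 pM for ordinary IgG1 and 200-800 pM for the silenced version.

Centering both curves on 40 pM risks missing a plateau, because cytokine arriving continuously from neighboring cells seems harder to intercept than preincubated cytokine. Attachment to CD64 appears to recover that lost potency without adding more, and silencing prevents attachment.

These ranges are extrapolated from IL-23 in one cell line, so check them by running premixed macrophage supernatant alongside.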